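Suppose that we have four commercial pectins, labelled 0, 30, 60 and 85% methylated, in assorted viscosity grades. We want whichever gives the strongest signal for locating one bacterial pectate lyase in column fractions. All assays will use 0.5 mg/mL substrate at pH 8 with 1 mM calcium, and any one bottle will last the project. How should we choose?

These products differ in several respects that feed one measurement, so the winner may owe its place to something other than its label. Among pectins, short chains often go with faster cleavage, and length can predict rate better than methylation. Rankings can also change with concentration, because methylation often affects Km more than Vmax. Either could spoil a claim about methylation preference.

Such an error requires us to explain the ranking or carry it to other conditions. Here we want only a strong signal, from the same bottle at the same concentration. A pectin that is fast because it is fragmented locates the enzyme perfectly well.

A direct comparison is therefore enough. Add equal enzyme to each pectin under the planned conditions, record initial slopes at 235 nm, and use the bottle that gives the steepest.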